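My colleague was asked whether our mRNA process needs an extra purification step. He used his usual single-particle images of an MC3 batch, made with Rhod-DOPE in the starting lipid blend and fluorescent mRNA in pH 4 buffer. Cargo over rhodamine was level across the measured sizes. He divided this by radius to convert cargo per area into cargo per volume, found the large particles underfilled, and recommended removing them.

The anionic dye was in the blend during acidic mixing, so protonated MC3 probably pulled it inward with the mRNA. Expect rhodamine to track volume already. A level ratio then means even loading, and his extra division manufactured the deficit.

Hold off on the purification. Because the interior location is only inferred, he should fit log rhodamine against the log of independently measured radius. If the slope is about 3, he should drop the division and withdraw the recommendation. His calculation would suit labelled PEG-lipid, which does track area.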